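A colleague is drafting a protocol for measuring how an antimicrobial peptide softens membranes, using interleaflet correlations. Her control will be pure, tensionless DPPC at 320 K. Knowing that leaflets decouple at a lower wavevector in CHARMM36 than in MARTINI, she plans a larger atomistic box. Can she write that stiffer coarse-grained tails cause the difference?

She can offer that only as a possibility, alongside thickness fluctuations, packing between leaflets and a fitting trade-off with the tilt modulus. She can state outright that the control's decoupling wavevector qd is about 25% lower in CHARMM36, and that retaining as many usable modes takes nearly double the lipids.

Her protocol should fit qd in CHARMM36 with and without peptide, require at least four distinct nonzero wavevector magnitudes below 0.9qd, and test the moduli across time blocks and cutoffs. She should drop "cause" and justify her box with those checks.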